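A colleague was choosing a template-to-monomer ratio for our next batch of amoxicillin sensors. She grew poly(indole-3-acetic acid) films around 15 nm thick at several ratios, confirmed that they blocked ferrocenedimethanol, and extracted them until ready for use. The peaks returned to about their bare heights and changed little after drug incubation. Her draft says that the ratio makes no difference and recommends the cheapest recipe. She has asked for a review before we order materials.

Calling the recipes equivalent could discard the best one. Extraction left these films almost no barrier to ferrocenedimethanol, so good and poor binders would look alike despite the initial blocking.

She should repeat the screen with ferricyanide, whose suppression by the anionic polymer lets binding register. This is unproven for her template, so she must check that extracted peaks recover only partly. Full recovery would suggest damaged films or another unsuitable probe. She can then rank recipes by the fraction of current lost on rebinding and its margin over matching non-imprinted films.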